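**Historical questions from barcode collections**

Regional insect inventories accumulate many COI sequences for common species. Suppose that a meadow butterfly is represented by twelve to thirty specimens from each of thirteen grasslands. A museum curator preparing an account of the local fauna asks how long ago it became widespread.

Most analysts would fit Arlequin's spatial expansion model and accept τ wherever the fit is not rejected. Yet the model can pass while ignoring an entire second nonzero peak in the mismatch distribution. Following the younger peak understates the age of the earlier spread, while following the older conceals the later one. Neighbouring grasslands may go opposite ways by chance.

A safer procedure begins with plotting each fit against its data. Add a pooled plot for grasslands undivided by major barriers, and verify its peaks within sites. Retain τ and its bootstrap interval when a single peak recurs and fits well. If two recur, do not average the estimates. Simulate one and two expansions in a program such as SPLATCHE, modified if necessary, and judge the observations against the mean, 95% envelope and individual outcomes of 1,000 runs.

Convert supported peaks separately using years = mode × generation time/(2 × sequence length × per-site rate per generation), with ranges for sites and rates. Such visual agreement is only suggestive. Old subdivision can look similar, so examine haplotype geography and nuclear loci.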